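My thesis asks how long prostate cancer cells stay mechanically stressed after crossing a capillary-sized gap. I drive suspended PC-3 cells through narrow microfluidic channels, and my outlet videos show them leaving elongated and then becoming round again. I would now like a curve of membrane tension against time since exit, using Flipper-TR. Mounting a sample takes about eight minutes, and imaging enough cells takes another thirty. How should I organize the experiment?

Let the moment of fixation define each time point. Imaged live, your earliest sample would span eight to nearly forty minutes, by which time the response may be over. Although the probe responds reversibly, differences in its lifetime can outlast paraformaldehyde treatment.

Give the living cells 1 µM probe for 40 minutes at 37 °C before loading. Collect short bursts of outflow and fix them immediately or after two, five and ten minutes, alongside unsqueezed cells. Keep that first delay as short as possible. Every tube gets 4% paraformaldehyde for 15 minutes at room temperature and two washes.

On poly-L-lysine glass, image equatorial membranes equally long after fixation. Fit a biexponential decay and plot the lifetime carrying most photons, relative to the fixed unsqueezed cells. Plan to resolve a few tenths of a nanosecond.

This has had little testing, so verify it with identically fixed cells in full-strength and half-strength PBS, catching the latter while swollen. They should read higher. Otherwise, a flat curve is uninterpretable and you should fix sooner.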